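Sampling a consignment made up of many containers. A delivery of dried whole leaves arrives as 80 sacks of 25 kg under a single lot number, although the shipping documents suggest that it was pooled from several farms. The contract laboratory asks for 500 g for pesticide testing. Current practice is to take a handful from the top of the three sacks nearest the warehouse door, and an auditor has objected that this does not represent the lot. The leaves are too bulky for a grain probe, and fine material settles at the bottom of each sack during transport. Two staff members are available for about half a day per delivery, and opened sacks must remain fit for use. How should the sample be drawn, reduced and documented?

Sample ten randomly chosen sacks by hand at three depths, combine the increments, and quarter down to 500 g. Ten follows the square root of N plus one rule used for herbal drugs in Ph. Eur. 2.8.20, and is manageable for two people in half a day.

First ask the supplier whether the leaves were blended. If sacks can be traced to farms, sample and test each farm separately, since a composite can dilute one farm's high residue. If they are unblended and untraceable, increase to about 20 sacks.

- Number and inspect all 80 sacks, then select by random number, ideally during unloading. Set wet or damaged sacks aside for separate assessment.
- Take about 100 g each from the upper part (at least 10 cm down), middle and bottom, giving 3 kg from ten sacks. Lay each sack on clean paper and use long gloves and a scoop so that the fines come too. If you cannot reach the bottom, tip it out, sample and refill.
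- Use fresh gloves and clean tools for each sack, then reclose it and label it as sampled.
- Crush the whole composite in a clean bag, because whole leaves and fines will not stay mixed. Mix, flatten and quarter it, keeping opposite quarters and brushing their dust along with them. A riffle splitter is better if you can coarsely mill the leaves.
- Prepare three portions of about 500 g for the laboratory, retention and any dispute. Seal them, store them cool, dry and dark, and ask the laboratory to mill its entire portion.

Record the lot, farms, selection method, sack numbers and condition, increment weights, reduction steps, seal numbers, date and samplers' signatures. Put the procedure in an SOP for the auditor, and quarantine the lot until results arrive.

While each sack is open, also bag a separate 100 g from across its depths. You can then trace a failing or borderline result without resampling.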